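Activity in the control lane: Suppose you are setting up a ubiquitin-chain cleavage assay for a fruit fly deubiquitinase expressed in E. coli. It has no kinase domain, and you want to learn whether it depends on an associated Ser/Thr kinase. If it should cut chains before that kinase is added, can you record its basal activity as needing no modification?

Check for existing phosphate first. The plant ligase SINA2, also without a kinase domain, acquires activity-supporting Ser/Thr phosphate in E. coli, presumably from host kinases. Whether your enzyme does so needs testing.

Compare equal amounts of untreated, mock-incubated and lambda phosphatase-treated enzyme by phospho-Ser/Thr blot and chain cleavage. Include stripped enzyme given kinase and ATP after phosphatase removal. When both readouts decrease with stripping and recover with kinase, record the basal activity as supported by phosphate and put stripped enzyme in the control lane.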